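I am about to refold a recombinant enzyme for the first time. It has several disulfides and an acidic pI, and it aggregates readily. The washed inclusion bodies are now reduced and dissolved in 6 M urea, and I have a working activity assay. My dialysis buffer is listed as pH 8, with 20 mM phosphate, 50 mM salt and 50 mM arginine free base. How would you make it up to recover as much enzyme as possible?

Most people mix everything and titrate to 8, but that can undo part of arginine's benefit. The base lifts this buffer to about pH 10–10.5, and the alkalinity may itself suppress aggregation.

Instead, fix the phosphate at 8.0 before adding arginine (8.71 g/L), and let the pH stay where it lands. Return a separate portion to 8 with HCl. Dialyse a small sample against each, keeping the exposure cold and brief, and compare total activity at the same assay pH. Only then commit your batch, because evidence is limited and many proteins fold well at 8.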